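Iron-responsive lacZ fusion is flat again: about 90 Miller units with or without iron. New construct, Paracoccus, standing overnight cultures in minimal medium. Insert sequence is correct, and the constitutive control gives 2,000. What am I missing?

Most likely your low-iron cultures never become iron limited. Standing Paracoccus cultures quickly run out of oxygen, so they grow little and trace iron can be enough. The constitutive control shows that the assay works, leaving three main possibilities:

1. The promoter is repressed in both conditions. Wash the cells, dilute to OD 0.05, and shake 10 mL in a 100 mL plastic or acid-washed flask at 200 to 250 rpm. Compare 50 µM iron, no added iron, and 100 and 200 µM dipyridyl, assaying after three or four doublings.
2. The 90 units are just vector background. Run the promoterless vector alongside. If it matches even under starvation, check orientation, the ribosome binding site and, for a translational fusion, the frame. Also check whether the gene sits inside an operon, and if so clone 300 to 500 bp upstream of the first gene.
3. The promoter needs a second signal. Many siderophore and haem receptor genes require their substrate as well as low iron, so look for a neighbouring sigma factor or regulator and supply the likely inducer.

Slower growth that iron rescues will confirm limitation. If the fusion stays flat, run qPCR on the native gene in the same cultures. Induction there implicates the construct, while no induction points to the conditions or the choice of gene.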